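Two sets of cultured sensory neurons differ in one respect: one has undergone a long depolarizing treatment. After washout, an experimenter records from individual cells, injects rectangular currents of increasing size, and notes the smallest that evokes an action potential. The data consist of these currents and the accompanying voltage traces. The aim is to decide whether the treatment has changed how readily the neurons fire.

A spike begins only when the available sodium current overcomes the opposing outward currents. Write the requirement roughly as G × h > C, where G is total sodium conductance, h is the fraction not inactivated, and C is the minimum needed.

At the onset of a step, h is still high, so G can fall considerably with little change in rheobase. During slow or sustained depolarization, h falls too, and the same loss can prevent firing. Three instructions follow.

First, test with h both high and low. From −60 mV, give every cell 1 s steps and 1 s ramps, increasing by 10 pA up to 1 nA for mouse cells, or by 100 pA up to 10 nA for human cells.

Second, retain ramp failures, since they should include the most affected cells. Provided they spike to steps, censor their ramp rheobase at the ceiling, and compare responding fractions with Fisher's exact test.

Third, later spikes also face reduced h, so count spikes at one, two, three and four times step rheobase.

This model is an inference, and step rheobase sometimes rises too. Recording both shapes shows which applies to your cells.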